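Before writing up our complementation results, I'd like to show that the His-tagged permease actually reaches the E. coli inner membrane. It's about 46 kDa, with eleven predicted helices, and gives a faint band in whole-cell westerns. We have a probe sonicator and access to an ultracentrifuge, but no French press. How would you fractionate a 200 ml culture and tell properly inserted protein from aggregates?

Sonication is fine. I'd isolate membranes, then test urea resistance and mild detergent solubility, since aggregates can pellet with membranes.

Resuspend the cells in 10 ml of cold 50 mM Tris pH 8, 150 mM NaCl and 1 mM EDTA with protease inhibitors and 0.2 mg/ml lysozyme. After 30 minutes, sonicate on ice for three minutes total, 10 seconds on and 20 off. Spin twice at 10,000 g for 15 minutes, saving the pellet, which contains inclusion bodies. Spin the supernatant at 100,000 g for an hour.

Resuspend those membranes in 1 ml and treat aliquots for an hour with buffer, 5 M urea or 1% DDM, then ultracentrifuge again. Inserted protein should pellet after urea but dissolve in DDM, whereas aggregates generally resist DDM. Blot equivalent proportions of every fraction, with empty-vector membranes as a control. Heat samples at 37°C for 20 minutes, because boiling aggregates permeases and could explain your faint band.

To claim inner membrane specifically, run membranes overnight on a 30 to 55% sucrose gradient at about 100,000 g and show that the permease follows NADH oxidase activity rather than OmpA. If the extraction is ambiguous, use flotation, since vesicles rise and aggregates stay behind.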